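Between a process and its readout lies some working machinery, and a treatment can alter that machinery too. Yeast biologists score recycling of the endoplasmic reticulum by the cleavage of a fluorescent tag. DTT provokes recycling but probably impedes cleavage, so it can rank below starvation when it belongs above.

Likewise, neuroscientists judge spinal protection by walking. Injured mice without alpha-synuclein can retain more fibres yet step badly, probably because their surviving circuits receive too little dopamine. In each case, one intervention pushes the process and its reporting in opposite directions.

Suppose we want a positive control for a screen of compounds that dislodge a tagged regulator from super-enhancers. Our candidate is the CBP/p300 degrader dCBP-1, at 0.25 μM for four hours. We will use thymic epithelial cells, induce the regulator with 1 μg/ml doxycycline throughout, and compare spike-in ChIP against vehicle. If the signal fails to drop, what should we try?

Ask what machinery this readout needs. The yeast must cleave, the mouse must drive its legs, and our cells must express a transgene while we interfere with transcription. Those first two readings come out low. Ours could come out high, with added protein making up for lost binding, and we would reject a compound that works.

You couldn't deduce the direction, but even brief CBP/p300 degradation can increase doxycycline-induced expression. Evidence is confined to one line, and the concealment is inferred. Spike-in normalisation offers no protection. So before changing compounds, measure nuclear regulator by quantitative immunoblot on the same schedule. If it is higher with degrader, titrate that arm's doxycycline down to match vehicle. Then repeat the ChIP, verifying abundance and depletion in those very cells.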